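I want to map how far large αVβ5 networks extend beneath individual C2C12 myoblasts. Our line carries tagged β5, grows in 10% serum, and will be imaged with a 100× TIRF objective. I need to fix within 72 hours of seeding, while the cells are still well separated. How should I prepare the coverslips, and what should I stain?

You are asking for a mature structure from a young culture. Whenever that is the aim, conditions have to be chosen by how soon they deliver the structure, which can't be deduced from what its receptor binds. Vitronectin, the natural pick for αVβ5, takes roughly ten days to give large networks. At 72 hours you would badly underestimate what your cells can make.

Use fibrillar collagen I, on which networks appear in one to three days. It isn't a classical ligand for this integrin, and the effect is unexplained.

Working on ice, mix eight volumes of 3–4 mg/mL rat-tail collagen with one of 10× DMEM and one of reconstitution buffer, giving about 26 mM bicarbonate, 20 mM HEPES and pH 7.4. Spin at 9,000 g for three minutes at 4 °C. Spread it very thinly on chilled coverslips, as TIRF reaches only 100–200 nm. After five minutes on ice, polymerize for 30 minutes at 37 °C in 5% CO₂, and seed while wet. The speed difference hasn't been quantified, so pilot both coatings daily for three days.

Stain stonin1, because your tag also labels focal adhesions. Map the interconnected structures carrying both signals. If you add clathrin, record it as coverage within those boundaries, since most of the network will lack it.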